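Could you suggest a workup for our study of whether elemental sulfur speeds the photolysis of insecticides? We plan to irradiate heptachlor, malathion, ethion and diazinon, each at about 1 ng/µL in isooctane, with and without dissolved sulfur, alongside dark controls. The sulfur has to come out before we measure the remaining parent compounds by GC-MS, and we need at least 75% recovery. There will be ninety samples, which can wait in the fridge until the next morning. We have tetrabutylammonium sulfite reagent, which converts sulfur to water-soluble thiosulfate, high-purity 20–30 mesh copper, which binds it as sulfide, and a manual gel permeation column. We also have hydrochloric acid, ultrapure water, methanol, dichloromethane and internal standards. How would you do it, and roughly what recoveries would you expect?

I need a cleanup that spares the parents equally with and without sulfur, since any extra loss in the sulfur samples could resemble faster photolysis.

Gel permeation is chemically gentle, but ninety manual runs would bring days of work, dilution and evaporation losses. Sulfite is quicker, but the reagent is alkaline and nucleophilic, which puts malathion at particular risk, and it adds a phase separation.

Copper is simplest, although I know it has a reputation for destroying heptachlor and organophosphorus pesticides. Must that apply here? Such losses should depend on surface area, contact time and residual acid or oxide. Coarse, pure granules offer far less surface than powder, and the isooctane is clean and nonpolar. Well-rinsed granules therefore seem a reasonable choice, though the thiophosphates could still bind to them.

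Could copper fake the result? Sulfur turns its surface into sulfide, so the two treatment groups meet different solids, and recovery in sulfur-free standards would prove too little. The dark controls with and without sulfur can expose that difference, provided they receive identical workup. Refrigeration itself should be harmless, but a night on copper would prolong any reaction without obvious benefit.

I would wash the granules briefly in dilute hydrochloric acid, rinse with ultrapure water to neutrality, follow with methanol and dichloromethane, and use them as soon as they are dry. I would shake each 1 mL aliquot with about half a gram for ten to twenty minutes, until some copper stays bright, then transfer the liquid off it, add internal standards and refrigerate in sealed vials for the morning.

Before committing the ninety samples, I would run triplicate standards through this procedure with no sulfur and with the highest sulfur dose, checking both sulfur removal and recovery against untreated standards.

I expect roughly 80 to 100 percent recovery, with malathion likeliest to fall short. That is an estimate held with moderate confidence. If all four clear 75 percent, copper is the workup, and otherwise I would accept the labour of gel permeation.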